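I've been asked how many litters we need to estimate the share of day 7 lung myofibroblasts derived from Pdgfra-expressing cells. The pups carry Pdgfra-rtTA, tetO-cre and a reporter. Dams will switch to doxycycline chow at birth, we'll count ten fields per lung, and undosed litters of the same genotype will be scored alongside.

Leaky Cre is the obvious worry, but the undosed litters will measure that. What bothers me is that we're treating exposure of a group as a response in every member. Any that don't respond drop out of the count, in every replicate. Cultured cells given several premixed plasmids often express only some, for unknown reasons, however uniform the mixture.

Our unresponsive members would be Pdgfra cells that never recombine. More litters would only tighten the error bars around an underestimate.

Chow alone is reported, without figures, to label newborns much less efficiently than direct dosing, probably because little drug comes through milk. So I'll give each pup 100 mg/kg doxycycline intraperitoneally on its birth day, then keep the dam on 625 mg/kg chow. I'll check reporter coverage among PDGFRα-positive cells, and calculate litter numbers from the variation in a pilot dosed that way.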